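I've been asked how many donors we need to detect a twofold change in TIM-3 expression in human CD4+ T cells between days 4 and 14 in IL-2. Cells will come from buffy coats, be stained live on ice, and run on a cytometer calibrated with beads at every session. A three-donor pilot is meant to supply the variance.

Instrument drift is the obvious worry, but the beads cover that. What bothers me is that the probe stays outside the cell, while the question concerns all of it. Anything behind a membrane goes uncounted, and the uncounted share can differ between samples. In lipid-deficient worms, a fatty acid can fail to rescue development while its methyl ester succeeds, possibly just because the ester gets in.

Our antibody can't get in at all. If older cells keep more TIM-3 inside, I'll underestimate day 14, and extra donors will only make the error look more convincing. In CD8+ cells grown in IL-2, surface TIM-3 can fall over these days while the total rises, because late effectors hold much of it internally. For CD4+ cells that's only a suspicion.

So the pilot must measure both. I'll surface-stain two aliquots, fix in 2% paraformaldehyde, permeabilise, and restain just one, titrating that stain against TIM-3-negative cells. Whole-cell immunoblots should confirm the total. I'll then calculate each donor's late-to-early ratios separately for surface and total, and base donor numbers on the variance of the total ratios.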